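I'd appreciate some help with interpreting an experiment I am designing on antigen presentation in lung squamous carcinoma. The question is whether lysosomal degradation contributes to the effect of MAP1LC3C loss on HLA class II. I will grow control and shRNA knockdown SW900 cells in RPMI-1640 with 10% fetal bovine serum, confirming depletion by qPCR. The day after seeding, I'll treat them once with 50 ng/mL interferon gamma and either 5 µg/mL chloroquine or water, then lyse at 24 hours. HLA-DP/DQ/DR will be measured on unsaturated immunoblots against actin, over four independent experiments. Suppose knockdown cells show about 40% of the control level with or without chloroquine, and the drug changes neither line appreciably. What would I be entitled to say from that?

The informative comparison is whether chloroquine narrows the gap between the lines. Underdosing would not cancel in that ratio, because an ineffective drug would leave any extra degradation in the knockdown intact. However, 5 µg/mL is roughly 10 µM as the usual diphosphate salt, which commonly impairs lysosomal function over 24 hours. The block may be partial, but if degradation caused the entire deficit, even halving it should lift the knockdown from 40% to roughly 55–65% of control. Hiding that would require almost no inhibition, which is possible but less likely. Accumulation of LC3B-II or p62 in both lines would confirm drug activity in the same lysates.

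The lines might also differ in their response to interferon gamma, so that they make different amounts of class II. That would be an alternative explanation for the deficit and would not invalidate the test. Since chloroquine is present throughout induction, newly made protein being diverted to lysosomes should still be protected. Its lack of effect in controls is unsurprising, as class II is fairly long-lived and is still accumulating at 24 hours.

The supported conclusion is that MAP1LC3C knockdown lowers interferon-stimulated HLA class II protein by about 60%, and that chloroquine does not restore it under these conditions. This argues against increased lysosomal degradation as the main cause, most firmly with the drug activity marker alongside. It does not exclude a minor contribution or proteasomal loss. Reduced synthesis is the likeliest explanation, making CIITA and HLA-DRA mRNA the next measurements.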